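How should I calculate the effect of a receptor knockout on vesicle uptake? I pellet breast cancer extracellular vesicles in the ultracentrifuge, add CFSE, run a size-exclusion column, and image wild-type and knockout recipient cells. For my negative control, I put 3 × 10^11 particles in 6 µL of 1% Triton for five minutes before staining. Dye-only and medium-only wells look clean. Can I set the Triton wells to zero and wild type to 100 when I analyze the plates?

Six microliters for that many particles is only about two detergent molecules per lipid (10^11 × microliters / particles), which may be marginal. Your proposed zero could be nearly as bright as your 100, making the knockout estimate meaningless. Surviving vesicles and protein aggregates can both pick up CFSE and elute early, and your clean wells exclude neither.

First compare the eluates with and without Triton for particle number, fluorescence, and appearance by electron microscopy. If membranes remain, test a larger volume for longer. If you find fluorescent particles without membranes, try a density gradient. Evidence here is limited, so confirm that either change actually clears the treated eluate.

Next, give cells equal volumes from matched inputs, including dilutions to prove you could see a drop. Using area above a blank-based threshold, compute 100 × (Triton − dye-only) / (untreated − dye-only), with an interval across preparations.

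Use dye-only as zero for the genotype comparison. Unless the Triton percentage is low, conclude only how the knockout affects cell-associated CFSE-labeled material.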